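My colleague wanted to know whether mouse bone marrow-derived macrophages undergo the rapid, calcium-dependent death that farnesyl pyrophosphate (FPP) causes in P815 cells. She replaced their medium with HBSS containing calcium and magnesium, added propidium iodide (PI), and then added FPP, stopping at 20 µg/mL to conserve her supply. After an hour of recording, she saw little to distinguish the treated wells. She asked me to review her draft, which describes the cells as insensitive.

FPP can precipitate in the presence of the same calcium it needs for killing, so a flat PI trace may mean that little lipid reached the cells. Even P815 cells generally need several tens of micrograms per millilitre when calcium is already present. Her dose range therefore cannot establish insensitivity.

I would repeat the experiment with calcium as the final addition. She should wash the monolayers twice with calcium-free PBS, cover them with 0.9% NaCl containing 2.5 µg/mL PI, and record a baseline. FPP goes in next for 10 minutes, followed by CaCl₂ to 2 mM and an immediate hour of readings. This format lowers the P815 requirement roughly three- to sixfold, but macrophages need their own titration, beginning with 6–30 µg/mL and extending upward if necessary.

She should include P815 cells as a positive control, test lipid and calcium separately, and look for deposits and detached cells. Reversing the order in parallel saline wells will show whether timing itself matters, which remains unproven. Any claim about sensitivity in tissue still requires calcium throughout.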